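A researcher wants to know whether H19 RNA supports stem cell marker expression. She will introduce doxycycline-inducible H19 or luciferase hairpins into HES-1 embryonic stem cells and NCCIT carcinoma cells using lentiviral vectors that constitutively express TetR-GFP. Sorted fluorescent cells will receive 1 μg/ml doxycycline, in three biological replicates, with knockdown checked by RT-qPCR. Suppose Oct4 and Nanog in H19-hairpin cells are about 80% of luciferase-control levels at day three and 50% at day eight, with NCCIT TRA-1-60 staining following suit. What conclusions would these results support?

TetR keeps the hairpin promoter repressed until doxycycline is added, while GFP allows transduced cells to be sorted before knockdown begins. The hairpin then has to accumulate and deplete its target, and downstream transcripts and proteins have to turn over. A modest change at day three that deepens by day eight fits that sequence.

Could eight days of doxycycline, or the transduction and sorting, have lowered the markers instead? These would have to affect the H19 cells more than the controls. The luciferase cells carry the same vector, undergo the same sort, receive the same dose and also express a hairpin, so those effects are already accounted for in the comparison.

Provided RT-qPCR confirms knockdown and the replicates agree, the results support the conclusion that H19 helps maintain Oct4 and Nanog expression in both embryonic stem cells and embryonal carcinoma cells, with its depletion lowering them by about 20% at three days and 50% at eight. The parallel fall in TRA-1-60 extends this to an independently measured surface marker in NCCIT, suggesting a progressive shift away from the undifferentiated state. As with any RNA interference result, agreement between independent hairpin sequences would make the attribution firmer.

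The conclusion concerns marker maintenance. Whether H19 acts directly on these genes, and whether the cells have lost developmental potential, are separate questions.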